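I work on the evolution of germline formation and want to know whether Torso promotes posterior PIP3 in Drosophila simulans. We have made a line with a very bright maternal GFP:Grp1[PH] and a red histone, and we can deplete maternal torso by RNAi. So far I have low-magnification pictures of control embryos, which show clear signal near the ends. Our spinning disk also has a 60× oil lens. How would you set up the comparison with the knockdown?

Measure membrane relative to cytoplasm in single pole buds, and follow that ratio through time with mitosis as your clock. In D. melanogaster, abundant GFP:Grp1[PH] can keep the poles bright, over an even wider area, when Torso is gone. Binding to other lipids is one untested explanation, alongside membrane folding and Torso-independent PIP3. If your species behaves similarly, low-magnification pictures could suggest an evolutionary difference that does not exist.

Settle the timing with a separate pilot. In melanogaster, Germ cell-less already removes much of the Torso from normal buds, so expect a deficit at cycle 10 metaphase but perhaps none 150 seconds before. Support for this is slim and does not extend to simulans or RNAi. Fix your test time before collecting the main set, then proceed as follows.

1. Stand the embryos on their posterior ends in glue. With the 60× lens, image the 20 µm nearest the coverslip at 1 µm spacing every 30 seconds.
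2. Use the histone channel to align on cycle 10 metaphase, retaining the 300 seconds before it.
3. Outline every bud and nucleus in three dimensions.
4. Erode the bud and remove the nucleus to get cytoplasm. Subtract the eroded bud from a dilated bud to get a shell covering the rim, and retain shell pixels brighter than 105% of the perinuclear cytoplasmic mean.
5. Divide the raw shell mean by the raw cytoplasmic mean, and average over each embryo's buds at every frame.
6. Show the complete curves, and run a Mann–Whitney test on embryo values at your chosen time.

Keep baseline flies wild type for gcl, since heterozygotes can read high, and add gcl mutants as a high control if available. Repeat the analysis with a PIP2 sensor, where a parallel shift would point to membrane shape. Try other brightness cutoffs too, because selecting bright pixels inflates weak ratios. Even low ratios may include nonspecific binding, so report relative changes.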